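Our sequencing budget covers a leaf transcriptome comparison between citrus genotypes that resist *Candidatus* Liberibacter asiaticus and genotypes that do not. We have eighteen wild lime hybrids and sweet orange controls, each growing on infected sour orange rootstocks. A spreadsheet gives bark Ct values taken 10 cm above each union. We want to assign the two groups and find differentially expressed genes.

An expression contrast depends on its group labels, so trace what produces each bark value. Bacteria multiply in the rootstock, whose phloem joins the scion's. Some probably cross the union, and their DNA amplifies whether or not they survive. Both resistant and susceptible scions can thus yield positive stems, even at the tip and occasionally at similar Ct. Splitting the spreadsheet by Ct could put resistant genotypes in both groups and dilute the contrast.

The labels must come from outcomes that distinguish the two kinds of host. Susceptible scions develop leaf infection, so test midribs and flush repeatedly. They pass infection on, so graft apical budwood onto healthy sweet orange and test recipient leaves at 12 and 24 months. Their regrowth becomes infected, so, after freezing your RNA samples, cut back to 5 cm above the union and test new leaves at 30 days.

Reproducible leaf infection or control-like transmission defines the susceptible group. Negatives on all three tests, with positive controls, define the apparently resistant group, although transient infection cannot be excluded.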